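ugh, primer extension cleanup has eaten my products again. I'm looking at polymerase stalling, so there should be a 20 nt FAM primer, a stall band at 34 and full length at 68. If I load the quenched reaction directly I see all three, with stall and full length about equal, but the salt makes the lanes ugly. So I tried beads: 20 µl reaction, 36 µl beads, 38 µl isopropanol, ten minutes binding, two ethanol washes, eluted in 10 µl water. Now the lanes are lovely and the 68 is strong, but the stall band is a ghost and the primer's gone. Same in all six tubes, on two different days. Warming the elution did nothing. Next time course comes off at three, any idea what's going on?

Your beads are almost certainly size selecting. Your mix is about 40% isopropanol and 7.5% PEG, assuming standard beads, which keeps the 68 but leaves roughly nine tenths of the 34 and essentially all of the 20 in the supernatant. Shorter strands need more isopropanol, over 50% for good recovery of a 34-mer. Warm elution can't help if they never bound. Don't quantify those six samples, because they'll underestimate stalling.

For three o'clock, I'd skip the cleanup, since direct loading preserves the band ratios. Quench as usual, dilute 2 µl into 8 µl of 95% formamide with 10 mM EDTA, heat at 95 °C for three minutes and load 2 to 3 µl on a pre-run 15% urea gel. Flush the wells just before loading, and put the same buffer mix in empty lanes to even out the salt. If you have an old reaction, check now that FAM is still visible at that dilution. Freeze the rest of each time point.

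If you still need a cleanup, I'd try these in order:

- Ethanol precipitate with 0.1 volume of 3 M sodium acetate, 20 µg glycogen and three volumes of ethanol. Chill for an hour at −80 °C, spin cold at full speed for 30 minutes, wash with cold 80% ethanol and dissolve in loading buffer. This is best if dilution leaves too little signal.
- Use a G-25 spin column if speed matters more, accepting that you may lose some primer.
- Strengthen the bead binding with 94 µl beads (20% PEG stock) and 136 µl isopropanol per 20 µl reaction, giving about 54.5% isopropanol while holding PEG at 7.5%. Expect to still lose some of the 34 and most of the primer, so use this only to see the stall band. Wash briefly with fresh 85% ethanol, since watery washes also strip short DNA.

To find the loss, clean up a spare reaction, precipitate the binding supernatant and washes separately, and run them beside the eluate and an equivalent amount of untreated input. Short bands in the supernatant mean failed binding, which is my bet, while bands in the washes implicate the ethanol. Only trust a cleanup once it reproduces the proportions of all three bands in the direct load.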